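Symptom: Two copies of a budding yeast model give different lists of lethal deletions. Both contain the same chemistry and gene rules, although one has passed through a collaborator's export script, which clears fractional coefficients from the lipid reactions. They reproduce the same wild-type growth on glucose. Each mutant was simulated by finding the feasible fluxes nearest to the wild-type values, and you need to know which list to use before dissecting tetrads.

Likely cause: Multiplying a reaction's coefficients by 100 divides its flux by 100, making it cheaper to change under either absolute or squared flux distance. The solver then chooses different detours, sometimes abandoning growth. Both lists depend on notation.

Remedy: Recompute them with Minimization of Metabolites Balance (MiMBl), which compares metabolite production rates, where that factor cancels.

1. Split reversible reactions into nonnegative directions in the matrix S and the reference w.
2. Define turnover as tₘ(v) = Σᵢ max(Sₘᵢ, 0)vᵢ for every internal metabolite, including cofactors.
3. Minimize Σₘ|tₘ(v) − tₘ(w)| under Sv = 0 and your bounds, with disabled reactions at zero.
4. Holding that minimum, break ties by minimizing Σ|vᵢ − wᵢ|/|wᵢ| over nonzero wᵢ, and read the biomass flux.

Verification: With equivalent bounds and references, both copies should give the same optimal distance and the same growth range at that distance. If a reaction runs both ways at once, faking turnover, add a binary direction variable. Agreement does not establish biological accuracy, for which evidence is limited, so include known deletions as controls.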